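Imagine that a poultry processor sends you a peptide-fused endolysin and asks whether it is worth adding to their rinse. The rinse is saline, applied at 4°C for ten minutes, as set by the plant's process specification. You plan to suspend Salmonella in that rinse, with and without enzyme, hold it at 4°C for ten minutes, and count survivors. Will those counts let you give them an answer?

Yes, they will. You would try several buffers and pH values if you were asking whether the protein has any activity at all, since one fusion is known to look inactive against one strain in Tris at pH 7.4 while killing it in HEPES. But notice that this customer has fixed the liquid, temperature and time. Hours of killing in warm, dilute HEPES would do nothing for their rinse. So run your test as planned, with matched enzyme-free controls and independent cultures. If the enzyme fails there, reject it for this use.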